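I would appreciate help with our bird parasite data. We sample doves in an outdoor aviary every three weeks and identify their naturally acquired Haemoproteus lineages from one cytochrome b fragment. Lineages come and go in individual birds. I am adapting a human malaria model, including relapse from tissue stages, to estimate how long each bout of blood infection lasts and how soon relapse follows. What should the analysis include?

Make a recovery test your priority. Your marker cannot distinguish a lineage that persisted from one that relapsed, and in vivax malaria such models tend to break long infections into pieces, understating both bout length and time to relapse. Whether this carries over to birds is uncertain. Simulate your schedule with varied detection and relapse rates and bouts up to several times your fitted mean, then refit under the same priors. If long bouts come back short, report both estimates as likely minimums, and say that the true means could greatly exceed your credible intervals.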